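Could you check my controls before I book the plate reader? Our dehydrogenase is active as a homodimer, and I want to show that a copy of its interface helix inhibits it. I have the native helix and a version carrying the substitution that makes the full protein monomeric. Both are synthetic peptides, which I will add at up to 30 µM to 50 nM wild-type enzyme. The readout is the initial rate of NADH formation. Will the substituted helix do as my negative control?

Yes, use the substituted helix. Such controls become risky when the motif is fused to the protein it inhibits. A linker can hold it beside an intact binding site at millimolar effective concentration, where even a badly weakened motif may bind. A scramble is safer in that design.

Your peptides are free in solution, so the enzyme sees only the concentration you add. Ignoring competition from the partner subunit, occupancy is C/(C + K), where C is the peptide concentration and K is its dissociation constant. If the substitution raised K from an illustrative 10 µM to 1 mM, occupancy at your top dose would drop from 75% to about 3%.

Proceed in the ordinary way.

1. Prepare matching dilution series of both peptides, with a vehicle control.
2. Preincubate each with enzyme until inhibition stops changing with time.
3. Measure replicate initial rates and divide by the vehicle rate.

Dose-dependent inhibition by the native helix, with little from the substituted one, supports a specific effect that depends on that contact residue.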